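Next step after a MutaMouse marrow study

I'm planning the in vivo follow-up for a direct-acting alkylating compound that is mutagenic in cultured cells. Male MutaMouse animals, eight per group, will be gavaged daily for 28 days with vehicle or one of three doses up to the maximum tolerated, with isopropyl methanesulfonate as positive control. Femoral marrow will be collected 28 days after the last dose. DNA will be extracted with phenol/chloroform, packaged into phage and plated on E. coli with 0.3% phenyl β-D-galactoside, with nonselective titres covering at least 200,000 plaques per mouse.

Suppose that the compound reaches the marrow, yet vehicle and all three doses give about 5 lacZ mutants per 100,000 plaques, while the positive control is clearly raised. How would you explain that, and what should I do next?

The lacZ transgene is a neutral reporter, so once a mutation is fixed, it passes to daughter cells without disadvantaging them. Could marrow turnover erase the response during the 28-day wait? Mature cells are lost, but their replacements descend from stem and progenitor cells that were also exposed throughout dosing. The frequency might shift somewhat, but a substantial response is unlikely to return to baseline at all three doses.

Your background is ordinary, the positive control shows that mutants were detectable, and roughly 80 or more mutant plaques per group should reveal a doubling with typical animal variation. This is a valid negative for marrow mutagenicity up to the maximum tolerated dose. Most likely, detoxification keeps the adduct burden below that reached in culture, or repair removes the lesions before replication.

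Report it that way, without repeating the study at three days. Next, assay glandular stomach or duodenum, plus liver, frozen from the same animals, because a gavaged direct-acting alkylator reaches those tissues at higher concentrations.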